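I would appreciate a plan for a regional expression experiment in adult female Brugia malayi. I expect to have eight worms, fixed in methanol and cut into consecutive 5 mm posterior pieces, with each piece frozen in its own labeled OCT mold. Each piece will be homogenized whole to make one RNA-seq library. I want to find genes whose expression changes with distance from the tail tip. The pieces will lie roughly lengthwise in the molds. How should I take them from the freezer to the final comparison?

A hasty answer would treat this as a longitudinal sectioning job and add a mounting step that does nothing for your data. When thin, methanol-fixed filarial worms must yield intact lengthwise cryosections, re-embedding them onto flattened OCT makes those sections easier to get, as judged from bench work rather than yield counts. It probably corrects tilt, though it might instead improve support during cutting.

You are homogenizing each piece whole. There is no cutting plane for the worm to leave and no section that has to hold together. Your positional information comes from the label on the mold, so the ordinary workflow is right.

1. Record the animal and the distance from the tail tip for each piece as you divide the worms. These two labels define the comparison you will make.
2. Cover each piece with OCT in its mold, freeze it and store it at -80 °C as planned. It can lie at whatever angle it settles.
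3. On extraction day, take the piece from its original block and trim away the surrounding OCT, as you would for any embedded sample going into an extraction.
4. Put the entire piece into lysis buffer and homogenize it. All of its tissues now contribute to a single lysate, regardless of how it lay in the mold.
5. Purify the RNA and prepare one library per piece with your normal low-input protocol.
6. Sequence the libraries, count reads per gene and normalize for library size.
7. Fit expression against position, including animal in the model because neighboring pieces come from the same worm. Report the genes that change with position at your chosen false discovery rate.

Take the pieces from all eight worms directly from their original blocks into extraction, and compare the libraries by distance from the tail tip.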